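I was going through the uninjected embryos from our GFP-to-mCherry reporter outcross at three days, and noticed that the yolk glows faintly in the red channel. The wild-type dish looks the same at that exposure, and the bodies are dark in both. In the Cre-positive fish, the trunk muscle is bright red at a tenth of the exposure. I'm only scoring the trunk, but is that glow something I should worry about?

No, that is normal yolk autofluorescence. Your wild types show the same glow at the same exposure, so it isn't coming from the reporter, and the dark bodies give you no reason to suspect leaky mCherry or recombination without Cre. Real signal that is bright at a tenth of the exposure leaves you plenty of margin.

Carry on scoring the trunk, using one fixed exposure set on the Cre-positive fish and keeping an uninjected sibling as your negative reference. If you want to catch weakly recombined fish, take a second look at the longer exposure and count only red with a clear fibre shape. Scoring the muscle dorsal to the yolk extension or behind the vent keeps the glow out of your way.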